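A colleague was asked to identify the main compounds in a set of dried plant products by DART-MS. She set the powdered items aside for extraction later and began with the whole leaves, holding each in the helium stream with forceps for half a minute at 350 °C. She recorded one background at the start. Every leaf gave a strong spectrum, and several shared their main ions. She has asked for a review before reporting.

The shared ions cannot yet be assigned to the leaves. Keeping loose powder out of the stream was sensible, but dried leaves can also scorch and release particles. Material caught at the inlet then contributes to later spectra. The plants may really have compounds in common, but a single opening background cannot distinguish that from carryover.

She should inspect the interface, clean it as needed and obtain a clear blank. She should then repeat the work with each sample enclosed in filter paper, which traps solids while letting desorbed compounds out. The powders can be screened this way too.

1. Wear gloves, and fold a 7 cm disc of qualitative cellulose paper (80 g/m²) in half twice to form a cone.
2. Settle 10 mg of leaf or 20 mg of powder into the tip. Clamp it closed without staples or glue.
3. Position the source 3 cm from the inlet, with the loaded tip on the central gas axis. Keep the holder out of the flow and set a height stop.
4. Select positive mode and helium at 3 L/min. Begin at 350 °C with a 50 V grid for leaves, or 200 °C with 350 V for powders, exposing each for 30 seconds.
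5. Measure an empty cone at both settings. Peaks near m/z 114.091, 149.023 and 279.159 commonly come from the room.
6. Run a typical sample in triplicate, adjusting height and temperature until the weakest target reliably exceeds a signal-to-noise ratio of 3. Stay within 400 °C and one minute.
7. Follow strong samples with another empty cone, and look for scorching and deposits.

Minor ions may weaken behind paper, so trace or quantitative questions still need extraction and LC-MS/MS. Evidence for the cleaner inlet is largely visual, which makes her own blanks the deciding check. Shared ions that return between clean blanks can be reported.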